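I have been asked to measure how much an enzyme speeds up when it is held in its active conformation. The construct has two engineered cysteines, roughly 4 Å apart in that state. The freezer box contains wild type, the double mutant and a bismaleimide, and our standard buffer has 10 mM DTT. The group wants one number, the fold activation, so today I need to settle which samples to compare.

Most people would leave out the crosslinker and call that tube unlocked. I should expect it to act locked, because neighboring thiols can oxidize into their own crosslink, which our buffer may not break. If half the molecules do that, I could see twofold activation at most.

So I need to establish my denominator experimentally. I'll reduce some mutant thoroughly, remove the reductant and immediately add bismaleimide, making a reference that DTT cannot open. Then I'll run it beside untreated mutant and wild type at 0, 10, 25, 50, 100 and 150 mM fresh DTT, initially allowing 30–60 minutes at pH 8 and room temperature. If only the untreated mutant slows, that points to a disulfide. If everything slows, I'm probably just inhibiting the enzyme.

I'll calculate activation at the mildest treatment where the untreated/crosslinked ratio bottoms out, keeping that DTT level in both assays to prevent reoxidation. It could take upwards of 50 mM, though support comes from just one helicase. I'll therefore check acid-quenched samples, alkylated while denatured, by mass spectrometry.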